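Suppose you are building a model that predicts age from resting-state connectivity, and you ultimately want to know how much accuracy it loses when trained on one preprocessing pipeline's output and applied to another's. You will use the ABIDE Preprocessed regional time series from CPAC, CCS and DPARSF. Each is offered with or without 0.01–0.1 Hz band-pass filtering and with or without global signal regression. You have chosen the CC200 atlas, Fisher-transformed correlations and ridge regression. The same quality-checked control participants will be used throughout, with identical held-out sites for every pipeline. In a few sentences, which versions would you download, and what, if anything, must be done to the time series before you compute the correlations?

Since the participants, atlas and held-out sites are fixed, the remaining danger is that a difference in your download choices gets counted as a difference between pipelines. So the filtering and global signal settings should match across all three.

A much narrower frequency band would leave too few independent samples in these short scans, making correlations noisy. A much wider one gives more samples but admits more drift and physiological noise, and its upper limit would vary with each site's repetition time. The offered 0.01–0.1 Hz band is a reasonable compromise, and filtering it again would mostly erode its edges.

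Nuisance removal can also overshoot. Global signal regression suppresses some motion artifact, which matters because children move more, but it also recenters the correlations and may remove real age information. It could make the pipelines look more alike, too. Your target is the transfer loss, and each pipeline already does its own nuisance regression, so I would leave it off.

Different signal units are harmless, because Pearson correlation removes each region's mean and scale. Dropping a few initial volumes in some pipelines should matter little with a hundred or more remaining, and you never correlate across pipelines, so the time points need not align. Cutting every scan to the shortest would just discard information. Further cleaning could hide the very differences you want to measure.

What could break the calculation is a region with no coverage. A constant series has an undefined correlation, and a missing column could shift the features so that ridge weights land on the wrong connections.

I would download the band-pass filtered CC200 series without global signal regression, labeled filt_noglobal, for CPAC, CCS and DPARSF, and correlate them with no further filtering, regression or standardization. First confirm that the region columns match across files, and that each is finite and nonconstant, dropping failed regions from all three pipelines alike. I am confident this gives a fair comparison, though the loss you measure will apply to that particular setting.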